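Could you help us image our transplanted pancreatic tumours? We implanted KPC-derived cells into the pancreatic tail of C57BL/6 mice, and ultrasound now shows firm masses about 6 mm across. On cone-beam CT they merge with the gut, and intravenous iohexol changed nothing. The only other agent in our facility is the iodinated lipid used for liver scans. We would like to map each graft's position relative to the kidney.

If that lipid is Fenestra LC, pilot it with a day's delay. Iohexol clears within minutes, so its failure says little about slow accumulation. Spontaneous KPC tumours are fibrotic and poorly perfused, yet Fenestra LC makes them patchily bright by 24 hours, in places matching liver, and can remain visible for six days.

That evidence is qualitative and limited to the spontaneous model. Your grafts need their own validation, as would any other lipid agent.

1. Take baseline scans of a few mice with ultrasound-confirmed grafts.
2. Inject the supplier's dose intravenously.
3. Rescan at 24 hours, using about 60 kV, 0.8 mA and 1440 projections. A one-hour scan would mainly show vessels.
4. Compare the mass with liver and spleen, which should be bright, and kidney, which should be dim.
5. Excise the graft and scan it beside those organs to confirm uptake.

If the grafts enhance, outline them whole, including darker patches. Otherwise, inject 250 µl of iohexol intraperitoneally, scan eight minutes later, and use your ultrasound to identify the outlined mass.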